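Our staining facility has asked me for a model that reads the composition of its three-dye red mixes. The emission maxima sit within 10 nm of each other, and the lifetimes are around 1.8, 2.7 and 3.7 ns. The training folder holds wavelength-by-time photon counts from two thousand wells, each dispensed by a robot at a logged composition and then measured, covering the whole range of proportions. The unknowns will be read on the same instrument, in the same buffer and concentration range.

Close spectra and distinct lifetimes make me stop to ask where the training examples came from. Had they been calculated by adding pure references, I would worry about the network learning fine spectral distinctions that don't carry over to physical mixtures. I would then mask the low-count wavelengths and rescale every decay to a common peak.

Here, however, each example is a measured mixture. Whatever mixing does to the spectra is already in the training data, attached to the correct label. There is no gap between synthetic and real samples to guard against, and so I have no reason to throw away spectral information.

I'll use standard preprocessing: subtract the background, crop the decays from their peaks, divide each matrix by its overall maximum, and flatten it. The network can draw on both color and decay rate to predict the logged fractions. I'll reserve entire plates for testing so that shared plate effects don't flatter the score. Since those wells are real mixtures too, their errors should be a fair guide to performance on the unknowns.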